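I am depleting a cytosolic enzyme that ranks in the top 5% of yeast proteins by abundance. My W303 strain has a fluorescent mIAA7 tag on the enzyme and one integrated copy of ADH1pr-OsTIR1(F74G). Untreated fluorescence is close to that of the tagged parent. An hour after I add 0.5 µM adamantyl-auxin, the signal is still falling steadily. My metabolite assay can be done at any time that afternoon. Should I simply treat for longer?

Yes, treat for longer. Leftover target can reflect too much receptor when OsTIR1(F74G) is driven by the very strong TDH3 promoter, but yours is under ADH1, which supplies enough without that penalty. A protein this abundant may simply need two hours or more, so keep your strain.

Keep the culture growing and sample at 90 and 120 minutes, continuing if necessary. Subtract untagged background, divide by the corrected starting signal, and harvest once the fraction is low enough for your assay. Raising the dose to 5 µM may help slightly.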